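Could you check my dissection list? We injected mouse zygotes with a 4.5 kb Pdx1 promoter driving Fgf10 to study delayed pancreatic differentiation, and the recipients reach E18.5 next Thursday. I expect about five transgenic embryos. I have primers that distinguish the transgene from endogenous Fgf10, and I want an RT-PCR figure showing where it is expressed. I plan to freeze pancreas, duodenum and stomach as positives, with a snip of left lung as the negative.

Move lung to your expected expression sites, and use matching organs from nontransgenic littermates as negatives. Lung shares the pancreas's foregut origin, responds strongly to FGF10, and has faint PDX1 around E12.5. That normally disappears, but FGF10 appears to maintain the expressing cells, which keep secreting it.

1. Open every chest and photograph the lungs, looking for enlarged lobes and widely spaced terminal branches.
2. Separate and label all five lobes, however normal they look. This matters most, because a single lobe may be affected and your snip could miss it.
3. Divide each lobe between RNA and fixation. Run your transgene primers, including reactions without reverse transcriptase.
4. Do in situ hybridization at several levels, since the producing cells may form small clusters.
5. Count affected independent founders. Recurrence points to the construct rather than an insertion site.

Plan for malformed lungs in about half. At that rate, five founders give a 1 − 0.5^5 chance, about 97%, of including at least one. The rate is loosely established, and transcript detection may differ from it.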